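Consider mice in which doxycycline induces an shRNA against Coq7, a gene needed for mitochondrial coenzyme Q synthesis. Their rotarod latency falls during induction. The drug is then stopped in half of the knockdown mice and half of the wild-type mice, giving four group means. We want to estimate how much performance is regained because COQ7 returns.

Let P be the gain from returning protein. Doxycycline also impedes mitochondrial translation, so let relief from it add K in knockdowns and W in wild types. Assuming additivity:

Genotype × withdrawal interaction = P + K − W.

This equals P only if K = W, yet deficiency may enlarge K. Holding doxycycline constant eliminates both terms. Therefore, randomize medicated knockdowns to shRNA-resistant Coq7, expressed near normal levels, or empty vector:

Protein effect = mean(restored) − mean(empty).

Run withdrawal alongside for comparison. Evidence that K exceeds W is inconsistent, so test doxycycline in independently generated deficient mice.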